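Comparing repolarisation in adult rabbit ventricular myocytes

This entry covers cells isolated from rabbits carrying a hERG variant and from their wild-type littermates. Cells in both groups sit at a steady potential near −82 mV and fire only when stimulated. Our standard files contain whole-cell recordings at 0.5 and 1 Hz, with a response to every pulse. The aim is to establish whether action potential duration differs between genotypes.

Use the ordinary paced comparison. Unstimulated beats need their own analysis when a preparation fires by itself, because a stimulus may cut short the diastolic drift through which a variant affects duration. These myocytes rest at a steady voltage, so that concern does not arise.

1. Take APD90 at 1 Hz as the primary endpoint. A shared rate removes cycle length as an explanation for any difference.
2. Select beats after duration has settled, usually about a minute into the train, because earlier beats still reflect the previous rate.
3. Average ten or more consecutive beats per cell to reduce beat-to-beat noise.
4. Repeat at 0.5 Hz as a secondary analysis, since repolarisation differences can depend on rate.
5. State that capture was complete. This tells readers that cells with long action potentials were not filtered out.
6. Compare genotypes with cells nested within rabbits, because cells from one heart are not independent.

Interpret the estimate and its confidence interval as usual. There is no need to provoke spontaneous firing.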